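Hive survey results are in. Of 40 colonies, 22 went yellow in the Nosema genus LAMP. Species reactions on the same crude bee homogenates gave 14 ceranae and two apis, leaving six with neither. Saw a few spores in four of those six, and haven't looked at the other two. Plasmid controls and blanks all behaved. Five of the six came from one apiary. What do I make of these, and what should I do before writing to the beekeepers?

Most likely these six are light infections, probably ceranae, where the species reaction either didn't amplify or made too little acid to turn yellow. Crude homogenate can weaken one primer set more than another, even when plasmid controls behave. The sparse spores support light infection, although yeasts can look similar. The apiary cluster could reflect shared low-level infection or sample handling, but also raises the possibility of a primer-site variant or another microsporidian.

I'd work through them in this order:

- Examine the remaining two at 400X and count spores in all six. If either has none and its genus result doesn't repeat, call it unconfirmed.
- If you kept the species reactions, run a gel away from the setup area. A ladder means the colour missed amplification, while a blank lane is less conclusive.
- Rerun the species tests neat and at 1:10, alongside homogenate spiked with a little of each plasmid. Rescue by dilution or a failed spike indicates inhibition or buffering.
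- Bead beat and column purify all six, since spores resist crude lysis, then repeat all three assays in duplicate with an extraction blank. Pelleting the spores first improves your chances. Confirm species negatives by qPCR or buffered LAMP.
- Send any that remain genus-only for microsporidian small-subunit rRNA PCR and sequencing, including at least two from that apiary if possible. If material is short, collect 60 returning foragers per colony, as older bees carry more spores.

You can report the other 34 now, using "not detected by colour test" for the negatives. In the 16 typed colonies, mark the other species' negative as unconfirmed until retested, since mixed infections could be missed too. Describe the four with spores as "Nosema detected, species undetermined" and the other two as provisional, and explain that detection alone doesn't mean a colony needs treatment.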